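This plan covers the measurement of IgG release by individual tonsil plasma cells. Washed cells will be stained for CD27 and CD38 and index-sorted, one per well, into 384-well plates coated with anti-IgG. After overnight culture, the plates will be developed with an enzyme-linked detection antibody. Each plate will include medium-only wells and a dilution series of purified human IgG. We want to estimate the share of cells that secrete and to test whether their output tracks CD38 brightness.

We considered whether one cell's antibody could be credited to another. That happens when plasma cells are loaded together into capture-coated nanovials, where IgG released into the common liquid, even on ice, marks non-secretors. Such experiments call for soluble anti-IgG during loading, followed by its removal before warming.

In this design, each cell first meets a capture surface when it is already alone in its own well. The sorted droplet carries a negligible volume of the original suspension, and the wells share no liquid during culture. We will therefore run the ordinary assay without a blocker.

A well will count as positive if its signal exceeds the mean of that plate's medium-only wells by three standard deviations. Signals will be converted to IgG mass using the standard curve, and any outside its range will be flagged. We will report the percentage of seeded wells that are positive for each donor. Among those wells, we will calculate the Spearman correlation between IgG mass and the CD38 intensity recorded at sorting.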